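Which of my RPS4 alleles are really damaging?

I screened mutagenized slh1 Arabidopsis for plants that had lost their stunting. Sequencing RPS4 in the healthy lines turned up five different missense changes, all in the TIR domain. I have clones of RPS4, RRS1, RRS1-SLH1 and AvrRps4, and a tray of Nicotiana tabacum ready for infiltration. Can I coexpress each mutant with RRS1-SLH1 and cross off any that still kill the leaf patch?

Best answer: Don't cross them off yet. An overexpressed receptor pair can kill tissue despite a TIR signaling defect, and extra triggers may not expose it. You also need to test the TIR domain by itself.

Put each change into GFP-tagged RPS4 residues 1–250. Infiltrate this fragment without partner or effector, beside the wild-type fragment and GFP alone, and score death at about three days. Test the full-length mutants with RRS1-SLH1, and separately with RRS1 plus AvrRps4. Leave wild-type RRS1 out of the first mix, since it suppresses autoactivity. Blot both formats before the patches collapse.

An allele is impaired if it accumulates normally but reproducibly gives less death in either format. Failure in both is most convincing, but failure of the fragment alone counts. Only alleles active in both are candidate passengers.

The evidence for this is limited, and the fragment might flag changes that plants tolerate. Include a neutral variant if you have one, and check conflicting alleles and apparent passengers with genetic crosses.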